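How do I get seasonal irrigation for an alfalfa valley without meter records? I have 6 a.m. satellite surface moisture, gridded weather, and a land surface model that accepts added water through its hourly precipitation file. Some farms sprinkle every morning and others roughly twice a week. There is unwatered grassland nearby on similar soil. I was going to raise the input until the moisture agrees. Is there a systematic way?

**Best answer:** Use an ensemble of candidate amounts, and take most care over which hours of that file receive the water. Dividing it evenly among them can make the model run drier than it would with concentrated applications, likely because more evaporates. That deficit survives averaging over the day, and your fit fills it with water nobody applied. A mere 0.01 cm³/cm³ can cost you 20% or more. Allow for an excess of around half with morning watering, or around a third with twice-weekly watering.

1. Measure your exposure. Put the same total through morning, twice-weekly, and continuous runs, and average moisture at overpass times. Change the total to get S = Δmoisture/Δirrigation. Real-schedule moisture minus assumed-schedule moisture, divided by S, approximates your error.
2. Ask growers for their hours and days, and build those into every member. Where the mix is unclear, run the alternatives and publish the range.
3. Look for a model–satellite offset over the grassland. Don't match your observations to an unirrigated model's climatology, or the irrigation disappears.
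4. Sample roughly 100 amounts per window. An overly generous upper tail biases noisy retrievals upward, especially when it rains a lot.
5. Try windows of 16–24 days. With fewer than about 10, the starting moisture tends to decide the fit.
6. Compute exp(−Σ(observed − simulated)²/(2σ²)) over the window for each member, using the observation error standard deviation for σ. Scale these weights to sum to one. Irrigation is the weighted mean water input minus observed precipitation. Resample states before moving on.
7. Rehearse on synthetic seasons with correct and incorrect timing, and settle the window length there. Inspect the totals, since weekly correlation can look superb despite a large bias.

Don't use my rough figures as correction factors. They rest on narrow evidence, and other groups get mixed results. The first and last steps will show what applies in your valley.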